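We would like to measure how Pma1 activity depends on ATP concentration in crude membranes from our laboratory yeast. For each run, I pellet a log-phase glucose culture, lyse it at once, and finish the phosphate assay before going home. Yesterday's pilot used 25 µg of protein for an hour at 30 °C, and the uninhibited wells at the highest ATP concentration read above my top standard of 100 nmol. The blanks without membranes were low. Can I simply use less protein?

Most people would cut the protein load and repeat the pilot, and that is the right move here. Scaling down becomes risky when a pilot uses active membranes but later runs use starved cells or frozen stocks. Those treatments cost about 80% and 50% of Pma1 activity respectively, even with glycerol in the buffer, and together can leave only background ATPases responding to vanadate. Every one of your runs goes from growing cells to a finished assay in a day, so your pilot represents the material you will actually use.

Try 5 and 10 µg per well, stopping reactions at 15, 30 and 60 minutes. Phosphate yield is specific activity multiplied by milligrams and minutes. At a round planning value of 100 nmol/min/mg, 5 µg for 30 minutes gives 15 nmol.

Choose conditions that stay within your standards, remain linear with time and consume only a small fraction of the substrate at your lowest ATP concentration. Then run the series with matching ATP blanks and your normal vanadate and oligomycin controls, and fit the Pma1 rates as usual.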